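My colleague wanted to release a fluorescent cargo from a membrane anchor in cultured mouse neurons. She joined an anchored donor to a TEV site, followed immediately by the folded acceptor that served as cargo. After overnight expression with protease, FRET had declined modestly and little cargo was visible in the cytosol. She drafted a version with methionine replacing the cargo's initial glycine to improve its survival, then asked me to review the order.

Retain the glycine and order a charged spacer, about ten residues long, between the site and cargo instead. A modest FRET decline suggests that most cargo was never released, probably because its fold impedes the protease. When cutting is that slow, a methionine acceptable in purified digests can practically shut it down. A spacer can improve both release and cargo survival. This is not established in neurons, so compare designs at an equal, subsaturating protease dose, looking for corrected FRET to approach zero relative to protease-free controls.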